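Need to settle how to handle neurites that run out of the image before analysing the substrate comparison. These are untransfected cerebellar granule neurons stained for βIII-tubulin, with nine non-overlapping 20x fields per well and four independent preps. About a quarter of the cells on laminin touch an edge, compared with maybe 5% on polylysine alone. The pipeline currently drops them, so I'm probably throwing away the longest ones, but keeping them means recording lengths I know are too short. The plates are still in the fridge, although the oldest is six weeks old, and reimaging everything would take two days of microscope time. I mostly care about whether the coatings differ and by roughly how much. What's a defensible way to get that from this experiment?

I'd reanalyse the existing images, choosing cells by soma position, and check the result with a small stitched reimaging run. Dropping edge cells and keeping truncated lengths both probably understate laminin's advantage.

1. Include only cells whose somata lie in a central region, with the same margin for both coatings, ideally as wide as your longer neurites. Keep and flag any that still touch an edge.
2. Calculate the median length per coating in each prep. Truncation doesn't affect it if all flagged cells already measure above it. Otherwise, it is a lower bound.
3. Reimage one well per coating per prep as a 3 by 3 mosaic with 10 to 15% overlap, or at 10x if thin neurites remain traceable. Aim for 50 to 100 cells each, again chosen by soma position. Check the oldest plate first, though staining usually survives six weeks kept wet and dark.
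4. Report the laminin to polylysine ratio with a 95% confidence interval from a paired analysis of log medians, with n = 4, and show each prep.

If the mosaics broadly agree, stop there. If they don't, or the margin leaves too few cells, use mosaics as your main dataset. The full two days is mainly worthwhile if you need to characterise the longest axons.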